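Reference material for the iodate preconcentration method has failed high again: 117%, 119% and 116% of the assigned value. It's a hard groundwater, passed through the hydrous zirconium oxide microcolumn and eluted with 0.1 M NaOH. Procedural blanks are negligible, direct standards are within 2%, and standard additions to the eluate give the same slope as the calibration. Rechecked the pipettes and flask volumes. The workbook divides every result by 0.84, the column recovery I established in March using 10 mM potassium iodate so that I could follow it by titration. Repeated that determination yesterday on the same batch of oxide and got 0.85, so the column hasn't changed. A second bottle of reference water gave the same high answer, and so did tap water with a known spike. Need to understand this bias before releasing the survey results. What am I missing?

The bias is almost certainly the 0.84 correction. Undo it and your results become 98%, 100% and 97%, so recovery at sample concentrations is essentially complete.

You measured that factor with 10 mM pure iodate, far above groundwater levels. Loaded that way, the oxide holds some iodate in a form that resists NaOH, and a microcolumn may also run out of capacity. The resistant share largely disappears with more dilute feed containing sulfate, possibly because sulfate blocks the sites responsible. Yesterday's 0.85 shows that the loss is reproducible at 10 mM, but doesn't make it applicable to your samples. The spiked tap water supports this, and additions to the eluate couldn't have revealed it because they bypass the column.

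Before releasing the survey:

1. Recalculate the reference waters and tap water spike without the factor, and confirm that they meet your acceptance limits.

2. Spike a representative survey water before the column at the low and high ends of your range, in triplicate, using the normal sample volume. Include unspiked portions and your most saline or phosphate-rich water. Add the one lowest in sulfate too, since trace iodate may not strip as completely there.

3. If those recoveries are also near 100%, remove the correction and include the recovery uncertainty in your budget. If any fall short, rerun that type of water with a smaller volume, or use a recovery measured in that water if the loss is in the strip.

Existing results only need multiplying by 0.84, so the survey shouldn't need reanalysis. Document the change and check anything reported since March, as it may be about 19% high too.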